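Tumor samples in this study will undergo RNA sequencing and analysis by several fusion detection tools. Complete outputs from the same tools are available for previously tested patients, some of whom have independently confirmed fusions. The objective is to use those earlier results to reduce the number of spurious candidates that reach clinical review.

The customary filter counts a pair whenever any tool reports it, which allows the noisiest tool to make a genuine driver resemble a recurrent artifact. We will instead retain tool identities and first require agreement within a sample, in historical and new cases, starting at two of three tools or three of seven. Pairs reaching agreement in over 10% of earlier patients will then be removed, provided this comfortably exceeds driver prevalence. Because this remedy is largely untested, we will validate it on held-out confirmed cases.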